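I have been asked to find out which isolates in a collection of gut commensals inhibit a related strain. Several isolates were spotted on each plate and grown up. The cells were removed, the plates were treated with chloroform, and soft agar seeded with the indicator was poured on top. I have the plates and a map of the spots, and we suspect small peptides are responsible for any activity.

My instinct is to match each clear area to the closest spot, but that assumes the inhibitor stayed put. A peptide that barely enters agar may sit on the surface, where the molten layer can sweep it into streaks and distant patches. I could credit an inactive isolate and discard the real producer.

So I will examine each entire plate and list cleared footprints, attached streaks, and separate patches independently. I will follow streaks toward possible sources, leaving detached patches unassigned. Any isolate whose footprint is crossed by such clearing stays unresolved.

Then each candidate gets its own plate, alongside a plate without a producer. Wherever the source is doubtful, I will retest everything from the original plate. I need inhibition to return, though its outline may change.

Transport during pouring is an inference from limited observations, so I will pour replicates from different marked sides. Streaks that follow the flow would support it, while similar gaps without a producer would suggest bad overlays. I will report activity qualitatively, because cleared area could exaggerate potency.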